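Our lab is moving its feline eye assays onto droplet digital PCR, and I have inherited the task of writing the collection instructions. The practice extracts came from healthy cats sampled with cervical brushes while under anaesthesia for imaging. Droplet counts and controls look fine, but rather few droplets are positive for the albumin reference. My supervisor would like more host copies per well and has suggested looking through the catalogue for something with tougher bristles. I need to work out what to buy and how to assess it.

Droplets can only count DNA that arrives in the eluate. To get there, cells have to be touched, dislodged, carried away and released in the lysis tube. Tougher bristles would mostly help with dislodging, and could do nothing for the rest. For normal cat conjunctiva, the better bet is a small, soft flocked swab, from which I can expect something like five times the host DNA of a cervical brush. It probably sits better in the sac and may shed its load more readily, although those explanations are unproven. Changing the reader alters none of this, because the yield is settled before amplification.

I will buy the swabs. The evidence spans few devices and extraction conditions, so I also need a check of my own.

First, I will give each cat the swab in one eye and our current brush in the other, drawing sides at random. I will leave out cats that test positive for the infection and any with inflamed eyes, where inflammatory cells would inflate the count.

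For numbers, 8 × (SD/difference)² + 2 gives about 80% power. Working in log2 units, with a guessed SD of 2 for the paired differences and a twofold change as my target, I need 34 cats, plus spares.

Next, both tips will go through our intended storage and extraction, with equal elution volumes. I will measure albumin in duplicate wells and correct for any dilution. On stronger extracts from each device, I will check that a tenfold dilution gives about a tenth of the concentration.

There is no Ct here, so each cat contributes log2(swab copies/brush copies). I will check those values for normality and test their mean against zero, which amounts to a paired t-test. Raising two to the mean and to its confidence limits gives the fold advantage and its interval.

That will answer my supervisor's question about host copies. Whether we catch more infections must be tested in infected cats.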